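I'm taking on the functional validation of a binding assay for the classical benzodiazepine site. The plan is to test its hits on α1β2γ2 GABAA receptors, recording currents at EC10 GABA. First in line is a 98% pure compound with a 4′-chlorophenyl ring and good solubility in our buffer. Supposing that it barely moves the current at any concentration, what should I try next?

Binding concerns one site, whereas current adds up influences from everywhere, and sizeable influences can sum to almost nothing. I'm reminded of nematode diets whose survival curves cross: an overall test finds little because late deaths undo the early difference.

My compound could be potentiating at the classical site and inhibiting at another. I'd then blame the binding assay unfairly, or declare a silent binder. A little evidence points to such cancellation in 4′-halogenated compounds.

Diazepam competition alone wouldn't settle it, since inhibition would mimic antagonism. I'll first rerun 1–3000 nM with and without 3 µM flumazenil, pre-applied, using time-matched controls and at least four independent experiments. The sign to look for is current sinking below the GABA-plus-flumazenil level as concentration rises.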